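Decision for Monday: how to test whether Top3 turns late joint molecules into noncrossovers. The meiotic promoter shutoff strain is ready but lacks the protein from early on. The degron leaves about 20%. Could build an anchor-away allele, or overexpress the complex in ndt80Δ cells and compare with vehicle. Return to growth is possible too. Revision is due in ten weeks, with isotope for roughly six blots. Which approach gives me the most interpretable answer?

I would use the degron, depleting Top3 at the ndt80Δ arrest and then returning the cells to growth. Joint molecules form with Top3 present, and return to growth favours their conversion to noncrossovers, giving you a good chance of seeing a defect. The catch is that with 20% remaining, a positive result is informative but a negative one is not.

1. In weeks 1 and 2, optimise depletion by western, which costs no isotope. Assuming an auxin degron, try 1 to 2 mM auxin at about 7 hours for 60 to 90 minutes. Start any necessary crosses on Monday.
2. In weeks 3 to 5, split arrested cultures between auxin and vehicle, then transfer to rich medium with the same treatment. Sample before depletion and at 0, 1, 2, 3 and 4 hours after transfer. Include an auxin-treated untagged control, and score budding to detect a general delay.
3. Spend four blots on two biological replicates, each with one for psoralen-crosslinked joint molecules and one for crossovers and noncrossovers. Keep two for a third replicate or failures, and batch the hybridisations because phosphorus-32 halves in two weeks.
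4. Measure products gained after transfer, since continuing double-strand breaks keep supplying noncrossovers during arrest. Fewer new noncrossovers, with persistent joint molecules or extra crossovers, would support your model.

Overexpression in ndt80Δ is the better choice if the reviewer asks whether the complex is sufficient, and it is my fallback if the degron shows nothing. It needs new breaks shut off first, because the complex also acts on young intermediates and could change the background you subtract using vehicle. Request a REC104-FRB anchor-away strain, add 1 µg/ml rapamycin at about 7 hours, and induce about an hour later, checking that products plateau with rapamycin alone. Start those constructs now, including a catalytically dead Top3 control, because vehicle alone cannot show that the effect needs topoisomerase activity. You would look for joint molecules falling as noncrossovers rise, with crossovers unchanged.

A Top3 anchor-away allele might deplete more completely, but building and validating it could consume the ten weeks unless you already have the background in SK1. I would leave out the promoter shutoff, since early loss changes which joint molecules form and so cannot isolate a late role.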